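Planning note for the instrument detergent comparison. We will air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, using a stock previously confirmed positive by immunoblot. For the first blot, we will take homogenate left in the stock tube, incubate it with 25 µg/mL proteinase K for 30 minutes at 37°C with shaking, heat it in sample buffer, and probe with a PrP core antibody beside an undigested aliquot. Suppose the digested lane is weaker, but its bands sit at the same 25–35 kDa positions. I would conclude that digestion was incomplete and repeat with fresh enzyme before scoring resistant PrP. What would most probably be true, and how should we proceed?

The useful clue is band position. Proteinase K normally destroys cellular PrP and trims the amino terminus from scrapie PrP, so a core antibody should show the three glycoforms moving down to roughly 19 to 30 kDa. A weaker pattern still at 25 to 35 kDa looks like surviving full-length protein.

Could that be truly resistant PrP that somehow escapes trimming? Drying onto steel might alter enzyme access or recovery, but you are sampling the stock tube, so this material has never been dried on a bead. An unusual prion conformation is also a poor explanation for a confirmed mouse-adapted scrapie stock, which should yield the familiar shortened core. Endogenous proteases can trim PrP during storage and hide the shift, but then the undigested lane should already run low. Proteinase K itself runs near 29 kDa and can occasionally give a spurious band, though that would not reproduce the whole glycoform pattern.

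That leaves ordinary underdigestion. Your conditions are within the usual range, but toward the mild end, so tired enzyme, a concentrated homogenate, too little detergent or an inhibitor in the buffer could each leave intact PrP behind. Fading alone cannot tell you how much of the remaining signal is disease associated.

I think your reading is very probably right, and I would repeat with fresh enzyme as planned. Digest uninfected brain alongside it at matched protein concentration in the same buffer, so you can see whether cellular PrP is being cleared. Score resistant PrP once that control lane is empty and the scrapie lane shows the downward shift.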